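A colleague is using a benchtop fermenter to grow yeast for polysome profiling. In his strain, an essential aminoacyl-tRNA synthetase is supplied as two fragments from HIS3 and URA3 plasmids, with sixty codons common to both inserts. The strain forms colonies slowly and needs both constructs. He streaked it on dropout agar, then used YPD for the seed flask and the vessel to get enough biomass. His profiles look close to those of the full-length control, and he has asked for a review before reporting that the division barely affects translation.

The conclusion has to wait, because the harvested cells may no longer depend on the fragments. Viability selects for synthetase activity alone. Recombination within the sixty shared codons could restore the gene and make one plasmid unnecessary.

Such revertants gain on the original cells by a factor of 2^[t(1/Tr − 1/Ts)], where t is elapsed time and Tr and Ts are the revertant and split-strain doubling times. If these were two and four hours, the ratio would rise 64-fold in a day, pushing the profiles towards normal. He should repeat the run as follows, with the first step mattering most.

1. Return to the original stock and select for both markers on the plate, in the starter, in the seed flask and in the fermenter itself. Use 0.67% yeast nitrogen base, 2% glucose and supplements lacking histidine and uracil, at 30°C. Make no exception for the final expansion.
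2. Measure Ts in that medium and allow Ts × log2(target OD/starting OD) for each stage. At four hours per doubling, growth from 0.05 to 0.8 takes sixteen hours.
3. Harvest in logarithmic phase, judged from the growth curve. Increase the working volume if more biomass is needed.
4. Grow the full-length control, carrying both markers, in the same medium.
5. Immunoblot every harvest beside that control with antibodies recognising both fragments. Discard material containing full-length synthetase, and treat unexpectedly fast growth as a warning.

Selection probably works by removing recombinants that have lost a marker, so the blot is needed to catch those that keep both. He should not assume that trimming the overlap is an easy fix, since the fragments may need it for stable expression.

Evidence for overnight reversion is limited, and recombination is the likely but unconfirmed explanation. Blotting any leftover lysate would show whether intact enzyme was present in his first run.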